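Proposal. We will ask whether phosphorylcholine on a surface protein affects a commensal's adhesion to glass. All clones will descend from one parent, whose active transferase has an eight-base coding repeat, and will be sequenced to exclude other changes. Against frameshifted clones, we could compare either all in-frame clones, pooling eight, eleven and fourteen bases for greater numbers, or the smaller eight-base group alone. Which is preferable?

Review. Strain background would ordinarily concern me, but the shared parent and sequencing dispose of it.

Pooling, however, defines a functional group by a structural feature, and structure can survive the loss of function. In ageing fruit fly mutants that fly poorly, nerve branches often keep their length or grow while their synapses deteriorate, so tracing branches misses the decline.

Your reading frame is similarly uninformative about what the finished enzyme does. Unmodified clones would enter the "modified" group, dilute any adhesion difference, and perhaps persuade you that phosphorylcholine is irrelevant.

Use the eight-base group. With this transferase, the single extra glycine encoded at eleven bases leaves no detectable modification, though the mechanism is unknown. Fourteen should remain unresolved. Before adding that length to either group, test several independent clones by mass spectrometry alongside eight-base and frameshifted controls. Confirm that the surface protein is present, and recheck tract lengths in the cultures used for adhesion.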